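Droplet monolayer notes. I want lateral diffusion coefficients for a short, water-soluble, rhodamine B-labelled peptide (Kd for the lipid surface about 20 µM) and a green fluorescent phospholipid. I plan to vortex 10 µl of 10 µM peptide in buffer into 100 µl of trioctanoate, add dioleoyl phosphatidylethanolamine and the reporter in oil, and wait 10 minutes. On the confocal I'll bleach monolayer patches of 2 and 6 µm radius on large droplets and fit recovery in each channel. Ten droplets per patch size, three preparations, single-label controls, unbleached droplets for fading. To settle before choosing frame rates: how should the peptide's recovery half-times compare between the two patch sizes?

Let's draw a bleached patch and ask how fresh fluorophore gets in. The phospholipid comes mainly from the edge, so its half-time is about 0.22 times radius squared over D. With a rough D of 5 µm²/s, we get 0.2 and 1.6 seconds, a ninefold difference.

The peptide has another route. At 10 µM against a Kd of 20 µM, we expect a substantial free pool inside a large droplet, which can replace bleached molecules across the whole patch at once. Is that fast enough to matter? Lateral diffusion would dominate only if peptides stayed bound for several seconds or more. Taking a rough association rate of 10⁵ to 10⁷ per molar per second, we get residence times of 5 to 500 milliseconds. Most peptides would leave before crossing the larger patch, and our fading and single-label controls wouldn't reveal that.

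Could resupply from solution restore some size dependence? It could if unbinding is very fast, but free peptide diffuses at roughly 200 µm²/s, so that recovery would take only tens of milliseconds and would still not measure lateral mobility.

So we should expect similar peptide half-times at both sizes, with a ratio much nearer one than nine, because exchange dominates. A diffusion fit would give a spurious D that grows with patch size. Let's start with a brief bleach and 10 to 20 millisecond frames or line scans, then bleach a small droplet's entire surface, sparing the interior as far as possible. Rapid recovery there confirms exchange. We can report D for the lipid, but probably only an exchange time for the peptide.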